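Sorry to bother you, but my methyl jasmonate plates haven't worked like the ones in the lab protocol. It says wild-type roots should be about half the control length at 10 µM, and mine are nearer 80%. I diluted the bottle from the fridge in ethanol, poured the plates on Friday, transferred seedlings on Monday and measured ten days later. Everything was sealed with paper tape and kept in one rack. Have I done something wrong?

Nothing you describe is a serious mistake, and your roots do seem to be responding. My best bet is the paper tape and shared rack, because methyl jasmonate is volatile. It can escape from treated plates and inhibit nearby controls, shrinking the difference from both sides.

I'd work through these in order:

1. Vapour escaped or reached the controls. Pour on the day of transfer or the day before, adding the compound once the agar is about 50 °C, and keep drying time short. Seal all plates with Parafilm and keep treatments in separate clear boxes under the same light.

2. Your timing or measurement differs from the protocol. Check whether its 50% refers to seeds germinated directly on the hormone. After a transfer, total length includes root grown before treatment, and by ten days the controls may have run out of room. Transfer at four or five days old, mark each root tip on the back of the plate and measure only new growth four to six days later.

3. The stock is weak. Check the bottle's age and whether it is neat or already diluted. Neat methyl jasmonate is about 4.5 M, so 10 µl plus 440 µl of ethanol gives roughly 100 mM. Dilute that tenfold, then add 100 µl per 100 ml of medium for 10 µM. Give controls the same amount of ethanol and store stocks tightly capped at −20 °C.

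For a quick clue today, compare your lengths in millimetres with a labmate's successful run at the same age. Short controls suggest vapour exposure, while normal controls with long treated roots suggest too little hormone.

Next time, run 0, 10 and 50 µM with three plates each and about ten seedlings per plate, plus a 10 µM set from someone's working stock if available. If only theirs works, or 50 µM does little, replace the bottle. If both stocks give 80% and 50 µM inhibits strongly, your conditions probably just need a higher dose.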